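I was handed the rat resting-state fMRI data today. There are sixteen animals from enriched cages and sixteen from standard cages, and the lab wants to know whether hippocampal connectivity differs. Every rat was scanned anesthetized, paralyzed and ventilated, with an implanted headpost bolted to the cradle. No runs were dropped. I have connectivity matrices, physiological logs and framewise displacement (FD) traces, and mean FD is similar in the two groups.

Do I need more than mean FD? It falls short when subjects move in different ways, because occasional jerks and constant jitter can share an average while affecting connectivity differently. That requires a head that can move. These rats were paralyzed and bolted in place, so housing cannot have given them different styles of fidgeting in the scanner. Their traces will mostly reflect registration noise and apparent shifts from ventilation. I'll do the routine image and physiology checks, report mean FD, and compare hippocampal connectivity with our usual group model.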